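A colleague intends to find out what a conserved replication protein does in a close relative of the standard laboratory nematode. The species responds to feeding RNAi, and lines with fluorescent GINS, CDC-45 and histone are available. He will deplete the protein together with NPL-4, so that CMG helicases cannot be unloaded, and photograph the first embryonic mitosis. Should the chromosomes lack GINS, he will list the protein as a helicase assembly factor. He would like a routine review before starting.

The imaging starts too late to support that label. In the first C. elegans cycle, SLD-2 activates CMG after GINS and CDC-45 have been recruited, yet its depletion can leave little CMG at mitosis with unloading blocked. The related species may behave similarly, so revise the plan as follows.

1. Prepare four groups, all with npl-4 RNAi: no further depletion, the candidate, DNSN-1 as the assembly reference, and SLD-2 as the activation reference.

2. Start from the C. elegans conditions, feeding L4 larvae for 48 hours at 20 °C, and verify knockdown. Weak depletion might improve with GFP RNAi against a GFP-tagged candidate. In that case, use mCherry reporters and check that the green signal disappears.

3. Film GINS and histone every 10 seconds at 24 °C, following each embryo from anaphase of meiosis II through mitosis. If GINS binds early and is gone later, discard the mitotic score.

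4. Try scoring the condensed chromosomes of the female pronucleus instead, checking that the two references differ in this species. Late decondensation with persistent GINS points to failed activation. Late decondensation without GINS suggests failed assembly, provided MCM-2-7 loading is normal.

5. Back an activation call with bound CDC-45 and reduced early EdU incorporation. To admit EdU, try perm-1 RNAi bacteria diluted 1 in 5 with the other feeding bacteria. Pulse for 10 minutes, after verifying the nominal 20 mM dose, which is a thousand times that used on cultured cells. SLD-2 depletion cuts incorporation about fourfold in C. elegans, but low EdU alone fits either defect.

6. If an mcm-10 deletion can be obtained, repeat the depletion in it. A longer delay and less synthesis, with GINS and CDC-45 still accumulating, would support partly redundant activation.

Approve the project with filming from meiosis II, and strike the rule that bare mitotic chromosomes identify an assembly factor.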